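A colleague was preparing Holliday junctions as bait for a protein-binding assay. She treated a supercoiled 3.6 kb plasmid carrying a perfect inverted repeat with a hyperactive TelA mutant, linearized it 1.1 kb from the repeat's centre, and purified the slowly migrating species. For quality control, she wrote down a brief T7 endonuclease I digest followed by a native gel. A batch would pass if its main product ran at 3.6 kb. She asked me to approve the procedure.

I asked her to change that criterion, because it could reject good batches. It assumes that two opposing strands are cut, leaving arms joined in pairs. Junctions made this way mostly separate into individual arms, as though all four strands were cut, even in a brief digest.

She should look for the distances from the repeat's centre to each end: 2.5 and 1.1 kb. These fragments are equimolar, so the smaller will look fainter. Their sum, 3.6 kb, and their doubles, 5.0 and 2.2 kb, are secondary products that a batch need not show to pass.

Two controls make the test meaningful. Purified junction without nuclease should lack the arm fragments, which ordinary telomere resolution also generates. Unreacted linear plasmid should survive the nuclease intact. With both clean, conversion of the slow species into arms is consistent with a real junction.

Making the repeat's centre asymmetric would not reliably rescue her original criterion. The evidence is qualitative, comes from one lab and leaves overdigestion possible, so she should check her first batch with a time course.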